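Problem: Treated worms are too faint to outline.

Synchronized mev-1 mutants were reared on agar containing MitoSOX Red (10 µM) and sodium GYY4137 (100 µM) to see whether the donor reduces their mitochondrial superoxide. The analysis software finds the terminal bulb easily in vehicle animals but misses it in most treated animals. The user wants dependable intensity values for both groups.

Such images can arise when GYY4137 quenches MitoSOX on the shared plate. The worms receive too little functional dye, which looks like near-total suppression of superoxide. Longer exposures or manual outlines cannot repair this.

To diagnose it, leave the worms out. Prepare seeded donor and vehicle plates, each with and without dye, exactly as before, and inspect their color and fluorescence. Test the same four conditions in buffer with a superoxide source. Subtract each dye-free blank from its matching dye reading, then divide the donor value by the vehicle value. A ratio reliably under one indicates interference. This check matters because documentation is slight and the chemistry is unsettled.

To correct it, rear new animals on donor or vehicle alone. After three M9 washes, stain both groups in darkness on identical donor-free plates with 10 µM MitoSOX, just long enough for controls to rise clearly above autofluorescence. Clear the gut for one hour on reagent-free seeded plates before imaging.

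Try this unvalidated remedy on a small batch first. If animals stay dark, investigate donor carryover and mitochondrial depolarization, and seek an independent redox readout.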